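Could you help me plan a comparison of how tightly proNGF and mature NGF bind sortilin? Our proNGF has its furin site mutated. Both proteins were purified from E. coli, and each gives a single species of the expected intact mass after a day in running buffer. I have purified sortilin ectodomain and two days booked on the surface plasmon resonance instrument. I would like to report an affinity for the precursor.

You can treat this as an ordinary binding comparison. A cleavage-site mutant needs extra scrutiny when cells secrete it or are exposed to it, because each line brings its own proteases. GDF15 R193A, for example, resists processing in SW480 but gives mature-sized protein in Caco-2, possibly through an untested motif at 209–212. In cell work, you would scan the whole precursor for backup sites and check the medium of each host.

Your protein is purified, remains intact in the assay buffer, and will meet only a purified receptor. Its binding can be assigned to the precursor, so go ahead as follows.

1. Measure both stock concentrations by absorbance, using each protein's own extinction coefficient. Express both consistently as dimers.
2. Immobilize sortilin at low density to limit mass transport effects and bridging by dimeric protein. Prepare a reference surface with the same chemistry and no receptor.
3. Run a few scouting injections to find the useful concentration range and a regeneration condition that preserves binding.
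4. Inject a dilution series of each protein, ideally from about a tenth of the estimated dissociation constant to ten times it. Keep buffer and temperature constant, include blanks, and repeat one concentration at the end to check the surface.
5. Subtract the reference channel and then the blank injections.
6. If a one-to-one model fits without systematic residuals, calculate KD = koff/kon. Where injections reach equilibrium, also fit R = Rmax × C/(KD + C), with R as the plateau response and C as concentration. Call the affinity apparent if bivalent binding contributes.
7. Repeat with fresh dilutions on a new surface, and report both affinities and their ratio with uncertainties.

State the substitutions and the bacterial source in your methods, and report the value as the affinity of that proNGF variant.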